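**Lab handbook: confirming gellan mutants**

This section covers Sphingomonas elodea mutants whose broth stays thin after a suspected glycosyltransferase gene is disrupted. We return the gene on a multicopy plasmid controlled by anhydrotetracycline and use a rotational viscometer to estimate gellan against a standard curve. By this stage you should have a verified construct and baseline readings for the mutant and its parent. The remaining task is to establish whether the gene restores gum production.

1. Grow parent and mutant, each with construct or empty plasmid, with and without inducer. Basal expression may suffice, while excess enzyme may keep broth thin.
2. Compare gellan per biomass at matched growth phases, because induction can delay growth.
3. Judge uninduced flasks first. Repeatable recovery there establishes complementation even when induced flasks fail.
4. Discount induced failures if the construct also impairs the induced parent, since overexpression could explain them.
5. Always keep both conditions, because evidence for this effect is sparse and some genes require inducer.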